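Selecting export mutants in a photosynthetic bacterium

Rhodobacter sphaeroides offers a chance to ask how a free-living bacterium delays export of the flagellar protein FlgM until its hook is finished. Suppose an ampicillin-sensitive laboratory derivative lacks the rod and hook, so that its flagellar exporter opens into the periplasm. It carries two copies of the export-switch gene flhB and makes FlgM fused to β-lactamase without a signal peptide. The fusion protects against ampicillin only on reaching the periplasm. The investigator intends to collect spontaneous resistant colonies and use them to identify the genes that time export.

Resistance shows that the enzyme crossed the inner membrane, but does not reveal its route. In Salmonella lacking the rod, hook and export inhibitor Flk, this selection with two flhB copies yields both flagellar pore mutants and secY mutants. The latter can make up about half of colonies picked by size, and very likely send the fusion through the general Sec pathway. How often this happens in Rhodobacter is unsettled. If it does, a list of supposed timing genes would include genes unrelated to the flagellum, so test the route first.

1. Find an ampicillin concentration that stops the parent growing. Plate about ten independent cultures, keeping both flhB copies expressed, and replica-plate the survivors onto the same medium.
2. Purify one large and one small colony per culture. Pick randomly instead if you need the share of each class.
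3. Disable flagellar export by deleting the pore gene fliP in a copy of each isolate. Retest resistance beside the original isolate and the parent. This is the decisive step.
4. Set aside isolates that remain resistant. To explain them, sequence secY and the fusion's upstream junction, where a deletion can attach a signal peptide.
5. Map and sequence the mutations in isolates that become sensitive. Begin with flhB, flhA, the hook-length ruler gene fliK, and the pore genes fliP, fliQ and fliR. Follow the mapping elsewhere if these are unchanged.
6. Delete fliK in the original flagellar isolates. In the Salmonella system, this blocks pore mutants even though they have no hook to measure, while mutants lacking FlhB's cleaved domain keep exporting. Mutations in fliK itself also arise there, so a requirement for the ruler cannot identify the gene.

Finally, rebuild each candidate allele in a fresh parent. If it reproduces resistance that depends on fliP, accept it as flagellar and proceed to study its effect on timing.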